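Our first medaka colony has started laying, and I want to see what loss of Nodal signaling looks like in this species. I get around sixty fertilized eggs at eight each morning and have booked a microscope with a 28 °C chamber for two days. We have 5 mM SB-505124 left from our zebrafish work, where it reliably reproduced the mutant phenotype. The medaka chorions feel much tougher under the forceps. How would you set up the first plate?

Most people would copy the zebrafish treatment of 50 µM at four cells, perhaps adding extra for the chorion. Expect such an early start to destroy the embryos, because medaka reportedly disintegrate if treated before the blastula stage. They also respond to about a seventh of that dose.

Separate your eggs, leave the chorions on, and let them develop in plain embryo medium at 28 °C until the afternoon. Around 6–8 hours after fertilization, choose those that have visibly reached stages 10–11. Before gastrulation begins, give them 7.5 µM, which is 1.5 µL of your stock in a final 1 mL. Include siblings in matching solvent.

With the drug still present, photograph every 5 minutes from about hour 8 to hour 45. Look for missing somites, severe central nervous system defects and frequent cyclopia, which are hard to spot until late segmentation.

These conditions have had little testing across strains, so tally broken embryos separately. Losses confined to treated wells should prompt a staging check, whereas weak defects call for adjusting the dose.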